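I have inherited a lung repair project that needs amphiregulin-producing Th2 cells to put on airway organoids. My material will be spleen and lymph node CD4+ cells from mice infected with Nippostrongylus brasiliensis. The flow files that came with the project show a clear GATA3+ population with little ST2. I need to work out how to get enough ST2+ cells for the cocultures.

Such profiles arise when infection primes Th2 cells that still await a tissue signal. Restimulating with anti-CD3/CD28 would probably cut ST2+ frequency and number, even alongside IL-33. I will therefore give total CD4+ cells five days in uncoated wells with just 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, skipping the unnecessary IL-4 and anti-IFN-γ. TSLP is worth adding for yield only with IL-25, each at 25 ng/mL. This approach is established only for Heligmosomoides polygyrus, so I will count GATA3+ST2+FOXP3− cells against IL-2-only and antibody-stimulated controls first.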